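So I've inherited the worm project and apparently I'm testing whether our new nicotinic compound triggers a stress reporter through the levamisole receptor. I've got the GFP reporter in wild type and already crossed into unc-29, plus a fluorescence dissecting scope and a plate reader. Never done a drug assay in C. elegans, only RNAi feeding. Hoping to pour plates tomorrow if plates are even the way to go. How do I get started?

Plates are a good way to go, since they're close to the RNAi feeding you already know. Start with a dose range in wild type and unc-29 side by side, scored on the dissecting scope.

- Tomorrow, pour 35 mm NGM plates with 4 mL each, adding compound once the agar cools to about 55 °C. Try 0, 1, 10, 100 and 500 µM, solubility permitting, because the cuticle keeps much of a drug out. Match the solvent throughout, with DMSO at 0.5% or less.
- Pour some with 200 µM levamisole too, to see whether activating the receptor is enough to induce your reporter.
- Dry the plates overnight, seed with concentrated OP50, and use them within a week. Meanwhile, bleach both strains and grow them to L4, about two days at 20 °C.
- Move about 30 L4s onto each plate, with duplicate plates per condition. Check movement at one hour and GFP at 6 and 24 hours.
- Give both strains a known inducer of your reporter, such as heat shock for hsp-16.2 or tunicamycin for hsp-4. This shows that the mutant can still respond.
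- Photograph at fixed exposure, measure GFP per worm with the labels hidden, and repeat on three separate days. Immobilize by chilling, since the usual levamisole would confound this experiment.

Before starting, confirm that your cross is homozygous for unc-29. On 1 mM levamisole, wild type should hypercontract and stop within an hour while the mutants keep moving.

Compare the strains at the lowest doses that clearly induce wild type, since excess compound may trigger the reporter by another route. Induction that disappears in unc-29, with the positive control intact, supports receptor dependence, ideally confirmed in unc-38 or unc-63. Equal induction at those doses suggests another target, such as the nicotine-sensitive ACR-16 receptor. Keep an eye on doses that paralyze, because the stress could be secondary to contraction or reduced feeding.

If compound is scarce or plates show nothing, try 100 µL liquid cultures with food in 96-well plates. Save the plate reader for a bright response, since worm number and bacteria add noise.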